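Anyone analysing brain scans might assume that a low motion score means a motionless participant. However, the score is often calculated after spoiled frames have been cut. The biggest jolts vanish with those frames, so someone who lost much of a scan can receive an ordinary score.

Cell biologists measure migration by staining cells that have crossed a porous membrane and cling to its underside. In long assays some let go and sink into the well, which is thrown out, so crossing is underestimated. The mechanisms differ, but both measurements exclude some of the very events they should record.

**Exercise.**

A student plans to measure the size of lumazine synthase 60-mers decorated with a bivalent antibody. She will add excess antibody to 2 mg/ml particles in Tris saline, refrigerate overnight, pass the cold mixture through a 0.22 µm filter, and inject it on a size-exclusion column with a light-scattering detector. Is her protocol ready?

**Solution.** It needs one check. Material is removed before anything is measured, and if removal depends on the property under study, the survivors give a skewed answer. Whatever sticks on her filter is the counterpart of the cut frames and sunken cells. Should decorated particles clump in the cold, she would see mostly free antibody, and might report poor assembly or permanent aggregation.

There is a precedent, though an unexplained one. BAFF 60-mer with excess atacicept, a bivalent receptor, precipitates almost completely on ice, and dissolves at room temperature into intact, coated particles. Her pair may behave differently, so she should chill an aliquot and rewarm it. If cloudiness comes and goes, she should replace cold filtration with a brief cold spin, keep the pellet, and check the supernatant for particles. She should then redissolve the pellet at room temperature, and do any filtering and the chromatography at that temperature too.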